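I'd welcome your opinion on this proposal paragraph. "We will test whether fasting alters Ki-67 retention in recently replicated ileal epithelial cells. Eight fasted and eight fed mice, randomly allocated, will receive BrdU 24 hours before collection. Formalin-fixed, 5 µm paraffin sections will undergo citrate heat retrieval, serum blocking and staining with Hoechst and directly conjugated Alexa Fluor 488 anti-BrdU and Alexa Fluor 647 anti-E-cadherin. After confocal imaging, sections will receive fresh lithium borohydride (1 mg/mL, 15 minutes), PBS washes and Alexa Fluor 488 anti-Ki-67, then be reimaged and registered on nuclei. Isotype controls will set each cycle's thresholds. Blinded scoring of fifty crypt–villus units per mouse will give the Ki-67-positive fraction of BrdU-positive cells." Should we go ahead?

Detecting BrdU requires access to the label within DNA, so the absence of an acid step deserves consideration. Citrate heat retrieval can expose enough BrdU in paraffin sections while preserving Hoechst staining and Ki-67, and adding acid could compromise both. The 24-hour interval is also suitable, because labeled cells should mostly remain in the crypts and lower villi, well short of being shed. Fasting may reduce how many cells take up BrdU, but using labeled cells as the denominator addresses retention within that cohort.

Reusing Alexa Fluor 488 needs closer attention. Fresh lithium borohydride at this concentration and duration should inactivate that dye while sparing Hoechst for registration, so there is no strong reason to change the fluorophore or chemistry. The first antibody remains bound, but direct conjugates leave no secondary antibody to detect it again.

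What remains is that the proposal could not readily reveal an incomplete bleach. Both targets are nuclear, and any surviving BrdU fluorescence would lie in exactly the cells being scored for Ki-67. A section given isotype antibody in both cycles never contains that bright signal, so its threshold would not account for carryover. Cells that had lost Ki-67 could then be counted as retaining it. Nor would the error necessarily be equal between groups: fasting may alter BrdU incorporation per nucleus, and whichever group has more truly Ki-67-negative cells has more cells available to be misclassified.

The study should go ahead with one precaution. Reimage the sections after borohydride and washing, before adding anti-Ki-67, using the second cycle's acquisition settings, and proceed only once the previously brightest BrdU nuclei are at background. The bleach will probably pass this check, but an unnoticed failure would imitate the very result being measured. With that verified, the double-positive fraction can be interpreted with reasonable confidence.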